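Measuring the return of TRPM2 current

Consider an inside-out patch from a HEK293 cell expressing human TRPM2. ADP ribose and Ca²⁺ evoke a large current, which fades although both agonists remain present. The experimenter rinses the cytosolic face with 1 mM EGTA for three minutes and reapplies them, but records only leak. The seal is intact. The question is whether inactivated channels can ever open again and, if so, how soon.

This rinse cannot settle the question, because it leaves about 1 nM free Ca²⁺. Inactivated human TRPM2 appears to bind Ca²⁺ tightly enough to stay trapped even then. Recovery proceeds at roughly k₀/(1 + [Ca²⁺]/K), where k₀ is the rate without Ca²⁺ and K is the inactivated state's apparent dissociation constant. The micromolar sensitivity of activation is therefore a misleading guide.

Lower Ca²⁺ to a few picomolar with 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES, adjusted to pH 7.1 with NaOH. Exclude Mg²⁺, which competes for the chelator, and ADP ribose, which stabilizes inactivation. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every bath solution.

Probe with a few 1–2 s agonist pulses over ten seconds to several minutes. Fit normalized peaks against cumulative wash time, and report the time constant and plateau. Expect partial recovery.

The human evidence is qualitative, and CDTA might also remove structural metals. Compare equally long EGTA and CDTA washes on one patch, where recovery only after CDTA supports trapping.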